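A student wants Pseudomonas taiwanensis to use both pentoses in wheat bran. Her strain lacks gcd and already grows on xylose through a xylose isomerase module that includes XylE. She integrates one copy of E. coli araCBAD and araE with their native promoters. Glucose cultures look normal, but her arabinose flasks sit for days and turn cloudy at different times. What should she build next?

Rebuild the parent with araCBAD alone, omitting araE and its promoter.

**Why not boost uptake?** Existing uptake suffices in this background, and even one natively regulated araE copy impairs growth, possibly through excessive expression.

**Doesn't normal glucose growth clear the cassette?** No. Arabinose induces it, so glucose can hide the harm.

**What would confirm the diagnosis?** Independent late cultures should yield mutants with broken araE, and the rebuild should match their lag and rate on retesting. Results differ between labs, so she should check both in her own strain.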